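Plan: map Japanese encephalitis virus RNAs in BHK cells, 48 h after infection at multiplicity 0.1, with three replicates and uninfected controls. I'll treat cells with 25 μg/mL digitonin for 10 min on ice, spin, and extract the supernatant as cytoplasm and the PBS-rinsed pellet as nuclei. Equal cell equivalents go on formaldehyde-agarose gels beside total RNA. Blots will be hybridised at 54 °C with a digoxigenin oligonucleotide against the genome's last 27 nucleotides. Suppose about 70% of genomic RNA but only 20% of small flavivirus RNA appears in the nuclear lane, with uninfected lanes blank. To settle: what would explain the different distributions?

The obvious reading is that the genome enters the nucleus while the small RNA stays cytoplasmic. The probe detects their shared 3′ end, and blank uninfected lanes support its specificity.

That reading requires a pellet free of cytoplasm, however. A little trapped cytosol could not explain it, since that would carry both RNAs equally. But digitonin at 25 μg/mL opens the cholesterol-rich plasma membrane while leaving the endoplasmic reticulum largely intact, so the reticulum pellets with the nuclei, and PBS will not remove it. Flavivirus genomes are translated, replicated and packaged on these membranes, which could easily account for the whole 70%. The small RNA, a largely soluble decay product, leaks out.

To check, I should blot the fractions for calnexin, GAPDH and lamin, then strip the pellet with NP-40 and deoxycholate, expecting most of the genome to leave with calnexin.

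The distributions are best explained by membrane-associated genome and soluble small RNA, both cytoplasmic. They do not establish nuclear localisation.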